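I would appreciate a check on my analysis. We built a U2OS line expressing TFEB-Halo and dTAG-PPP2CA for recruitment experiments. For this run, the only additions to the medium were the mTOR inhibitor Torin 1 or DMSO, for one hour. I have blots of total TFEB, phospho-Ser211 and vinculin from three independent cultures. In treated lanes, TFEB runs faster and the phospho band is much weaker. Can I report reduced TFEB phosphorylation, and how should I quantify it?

Phospho-signal can fall because a protein loses phosphate or because the cell loses the protein. With TFEB-Halo, the second becomes a particular concern when a chloroalkane bridge such as HDPIC or PhosTAC7 is added, since these can make the band fade without shifting. Your cells received only Torin 1 or DMSO, so no bridge engaged the tags. Faster migration with less phospho-Ser211 is the expected response to mTOR inhibition, and you can read it in the ordinary way.

1. Choose unsaturated exposures and subtract local background.

2. Measure total TFEB with a box covering the whole smear, including the faster forms, and check loading with vinculin.

3. Divide phospho-Ser211 by total TFEB for each sample.

4. Express each treated ratio relative to its paired DMSO control, and show all three replicates beside a representative blot.

Report that Torin 1 reduces TFEB phosphorylation at Ser211 and increases its mobility. This conclusion makes no claim about recruited PPP2CA, so you do not need an inactive-phosphatase line or a different pair of tags.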